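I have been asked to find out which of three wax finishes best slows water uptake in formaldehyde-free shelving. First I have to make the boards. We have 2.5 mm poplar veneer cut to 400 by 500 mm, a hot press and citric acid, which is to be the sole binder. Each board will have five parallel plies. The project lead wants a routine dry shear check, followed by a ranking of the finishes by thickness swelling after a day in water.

The ranking depends on sound joints, because an open one would admit water and I would blame the wax. My instinct is to wet both mating surfaces, but with citric acid alone that risks severe delamination. Each joint needs one coated face against bare wood.

The acid forms esters with hydroxyl groups in lignin and carbohydrates, so the wood itself becomes the adhesive and close contact is essential. Here is my sequence.

1. I will pick smooth, low-density sheets for even uptake and prepare 50% citric acid in water.
2. Solution per coated face is 134 g/m² times the area. My 0.20 m² sheets need 26.8 g, containing 13.4 g of acid.
3. I will spray only the tops of the lower four sheets, shielding their undersides and leaving the fifth bare.
4. I will mark the sprayed sides and dry the veneers for six hours at 60 °C.
5. I will stack them with marks up and grain parallel, finishing with the bare sheet.
6. I will press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5.
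7. Before waxing, I will inspect sawn edges and require at least 1 N/mm² in dry shear. Dark brown joints are normal. If any open, I will look for overspray or an inverted sheet before considering more acid.

Then I can divide each board among the three waxes and an unfinished control, measure thickness, soak and remeasure. Unfinished pieces should swell by roughly a tenth, probably partly through recovery from compression. Wet strength would need separate testing.

These settings are not optimised, and the case against coating both sides is only qualitative. To tell placement from quantity, I could make otherwise identical replicates with the full dose on one face, half on each and the full dose on each.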